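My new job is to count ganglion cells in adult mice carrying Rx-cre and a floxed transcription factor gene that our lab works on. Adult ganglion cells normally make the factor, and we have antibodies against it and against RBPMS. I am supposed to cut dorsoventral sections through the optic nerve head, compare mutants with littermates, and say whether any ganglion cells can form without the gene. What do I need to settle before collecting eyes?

Above all, I must stain whatever ganglion cells remain for the factor itself. RBPMS will tell me that a cell is there, and the genotype will tell me that the mouse carries Cre. Neither tells me that this particular cell lost the protein.

The precedent is Rx-cre with floxed Nfia. NFIA vanishes from large portions of nasal retina, while scattered positive cells persist elsewhere. The few AII amacrine cells left in those partly depleted areas all contain NFIA, probably because they escaped recombination. That nasal bias is known from one colony and may not carry over to our gene, but with this driver I should plan for uneven deletion. The proposed sections would never pass through nasal retina.

So my steps are these.

1. I will mark the nasal side of every eye before removing it and preserve that orientation with a cut in the retina.
2. I will co-stain mutant and littermate wholemounts for the factor and RBPMS, confirming that control ganglion cells are positive at this age.
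3. I will measure the density of double-positive cells in nasal, dorsal and ventral fields, then divide each mutant value by the control value for the same region.
4. If the dorsal and ventral ratios exceed the nasal one, central sections miss our best-deleted tissue. I will then try a separate nasal count in wholemounts or nasotemporal sections against position-matched controls, although it may do no better than pooling. I will pick fields by absence of the factor, since picking them for missing cells would build in the answer.
5. If deletion is uniform, I will keep the dorsoventral plane and match it between animals.

Survivors that contain the factor cannot show development without it. Even negative ones would not prove that, since they could have lost the gene after forming. I am reserving the first litter for oriented, double-stained wholemounts.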